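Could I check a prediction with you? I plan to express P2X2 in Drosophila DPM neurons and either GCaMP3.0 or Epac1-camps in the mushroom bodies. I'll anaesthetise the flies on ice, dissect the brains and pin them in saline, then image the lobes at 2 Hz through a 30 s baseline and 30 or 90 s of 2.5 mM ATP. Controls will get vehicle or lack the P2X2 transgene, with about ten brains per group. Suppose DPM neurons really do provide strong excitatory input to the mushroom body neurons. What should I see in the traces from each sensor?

Let me follow the signal through. ATP opens P2X2, a cation channel that flies otherwise lack, so it should depolarise the DPM neurons and drive release across the lobes. If that input is strongly excitatory, Kenyon cells will depolarise and admit calcium. Their cAMP should rise too, since they are rich in the calcium-stimulated cyclase Rutabaga, and any Gs-coupled transmission would add to that.

Could a dissected brain be too unresponsive to show this? The Kenyon cells or their sensors would have to fail, yet explanted fly brains stay responsive for far longer than these recordings, and cold anaesthesia reverses within minutes. The DPM contacts lie within the lobes, so dissection leaves them intact. GCaMP3.0 can miss single spikes, but you are driving a strong input for 30 to 90 seconds in densely labelled neuropil, which is well within the reach of both sensors at 2 Hz. I don't see that hiding the connection.

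So I'd expect GCaMP fluorescence to rise clearly within seconds to tens of seconds of ATP reaching the brain, then decline after washout. Epac1-camps should show a slower, smaller change, with YFP/CFP falling as cAMP rises, or CFP/YFP climbing if you plot it that way, probably clearest with the 90 s application. Vehicle and no-P2X2 brains should stay essentially flat on both sensors, apart from slight drift.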